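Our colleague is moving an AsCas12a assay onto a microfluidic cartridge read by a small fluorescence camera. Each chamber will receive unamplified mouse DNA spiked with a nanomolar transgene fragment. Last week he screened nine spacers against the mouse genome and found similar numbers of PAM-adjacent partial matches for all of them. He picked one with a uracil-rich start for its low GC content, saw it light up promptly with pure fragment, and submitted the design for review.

The guide choice needs revisiting, because the enzyme must search through mouse DNA in a cartridge just as in a tube. Similar match counts can conceal severalfold differences in slowdown, and pure fragment reveals none of them. Pyrimidine-rich seeds, particularly uracil-rich ones like his, generally fare worst. He should inspect the eight spacer bases closest to the PAM on each guide, seeking five or more purines and then low GC supplied by adenine. This is a lightly tested guideline, so he should compare blank-corrected half-rise times on cartridges containing mouse DNA and adopt the fastest guide.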